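Anyone replacing the gut bacteria of antibiotic-treated mice might assume that restored bacterial numbers mean the transplant has taken. Yet numbers rebound even without a transplant, whereas a donor-like community needs about a week after tube-feeding. Only checking which bacteria are present reveals the gap. In general, a measure that recovers easily gives too favourable an account of an outcome that demands more.

Consider a case from tissue culture.

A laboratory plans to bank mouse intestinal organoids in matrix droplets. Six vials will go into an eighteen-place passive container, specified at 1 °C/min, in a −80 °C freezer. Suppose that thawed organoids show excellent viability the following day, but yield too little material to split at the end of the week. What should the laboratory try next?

The only evidence that freezing went well is an early measure, easily satisfied. Live cells, like total bacteria, can be plentiful while the population that matters, here cells able to build new crypts, is scarce. Trusting the stain would overrate the bank and shift blame to the growth factors. Waiting helps the mice, but cannot be counted on if cells are dying.

In stem cell hydrogels, injury missed at one day can appear later as poor growth, diminished secretion and death, probably because cooling was too rapid. The evidence is limited, and in organoids this remains a possibility to test.

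Begin with the container, since models of the same specification can vary about threefold in cooling time. Seal a logging probe into a vial of freezing medium, reproduce the six-vial load, and record about four runs. The fall from −10 to −40 °C should take around 30 minutes. If it is much faster, add thermal mass or insulation and repeat. Then freeze pilots under the old and corrected conditions, and compare death, cell number and budding with unfrozen organoids at 24 and 96 hours. If cooling was responsible, the corrected batch should grow better.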